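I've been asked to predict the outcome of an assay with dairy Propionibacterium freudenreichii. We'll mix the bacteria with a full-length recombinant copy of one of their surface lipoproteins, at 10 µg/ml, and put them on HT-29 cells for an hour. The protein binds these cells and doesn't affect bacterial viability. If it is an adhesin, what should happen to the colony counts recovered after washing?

Killing could mimic inhibition, but viability is unaffected. What I can't assume is that an intact protein has just one sticky face. With a face for each partner, it couples them, and the intended inhibition can run backwards.

I know about the HT-29 face. If another binds propionibacteria, counts could rise even for a real adhesin, and predicting a fall would set us up to dismiss it. Bridging can boost Lactobacillus adhesion tenfold or more, though that is only grounds for suspicion here.

So I'll first check tagged protein on intact bacteria by cytometry, against antibody alone. If it binds, I'll cut back to the ligand-binding domain, starting from the N-terminus, and confirm that only host binding survives. We'll run that fragment alongside full-length and irrelevant proteins. If both bridging and a native role are real, counts should go down with the fragment and up with the full-length protein.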